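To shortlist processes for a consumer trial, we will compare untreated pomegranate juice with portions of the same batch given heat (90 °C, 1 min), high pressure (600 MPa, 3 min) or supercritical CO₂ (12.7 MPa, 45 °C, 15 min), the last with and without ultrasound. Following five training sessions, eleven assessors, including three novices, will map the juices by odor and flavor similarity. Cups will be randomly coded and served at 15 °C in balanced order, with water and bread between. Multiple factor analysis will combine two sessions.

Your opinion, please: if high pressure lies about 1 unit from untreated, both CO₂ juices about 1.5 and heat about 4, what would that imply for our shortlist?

The first thing I would weigh is whether eleven briefly trained assessors could produce those distances through inconsistent placement. Map units are relative, but as a rough illustration, if individual placements scatter by 1–1.5 units, each consensus position is uncertain by about 0.3–0.45, and a difference between two by about 0.4–0.6. That could easily explain the 0.5 gap between high pressure and CO₂. Heat is 2.5–3 units farther out than either, so erasing that gap would take much greater disagreement. Similarity mapping needs little training, and three novices are unlikely to cause that. Your two sessions will show whether the separation repeats.

Residual CO₂ could also add tingle or sourness. Juice can hold roughly 2 g/L at 15 °C under one atmosphere of CO₂, enough to notice, although depressurisation and handling will reduce it. This would tend to move the CO₂ juices away from untreated, so it might contribute to their 1.5 units, but would not explain their advantage over heat.

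The pattern also makes chemical sense. Compression to 600 MPa warms juice by only about 18 °C for a few minutes, and the CO₂ process runs at 45 °C. Assuming flavor reactions speed up two- to threefold per 10 °C, a minute at 90 °C equals roughly 20–140 minutes at 45 °C, before counting heating and cooling, against your 15.

I would shortlist high pressure and CO₂ as the processes that best preserve the untreated odor and flavor, without ranking one above the other. If the two CO₂ juices also sit close to each other, take the simpler version without ultrasound, unless ultrasound is needed for microbial or enzyme inactivation. Heat changes the juice most and is useful mainly as a commercial benchmark. The consumer trial will then tell you whether closer to untreated also means better liked.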